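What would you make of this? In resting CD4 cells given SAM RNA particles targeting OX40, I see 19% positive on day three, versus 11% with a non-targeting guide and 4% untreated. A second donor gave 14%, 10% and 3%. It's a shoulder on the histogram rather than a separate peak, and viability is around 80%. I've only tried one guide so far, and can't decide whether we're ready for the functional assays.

I'd hold off on the functional assays for one round of optimisation. You may have modest activation, but the targeting effect is only eight and four percentage points, while non-targeting particles add seven in both donors. OX40 is an activation marker, so that background could reflect stimulation that would confound your functional readout.

Check your RNA ratio first. Excess MS2-p65-HSF1 can activate promoters without a targeting guide, and OX40, being NF-κB responsive, may be susceptible. Start near 0.8:0.00625:1 by mass (dCas9-VP64, MS2-p65-HSF1, guide). Your optimum may differ, so package MS2-p65-HSF1 separately and titrate it, including zero, with the other two fixed. Take the lowest dose that nearly maximises the gap between guides while non-targeting stays near untreated.

The guide may also be limiting, since it's the only one you've tried. With the ratio set, test four or five within about 200 bases upstream of the TNFRSF4 start site, singly and pooled. Delivery comes next, as resting T cells transfect poorly with many LNPs. Include GFP mRNA and, if you have one, a validated SAM guide. Low GFP would send me to ApoE supplementation at around 1 µg/mL or to electroporation. Good GFP with a failed positive control points to the SAM components. Protein can still be rising after day three in resting cells, so stain on days one, two, three and six, with qPCR at 24 hours.

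On the same plate, stain CD69 and CD25 and try a threefold dose range, with empty particles alongside. If empty particles raise OX40, reduce the lipid dose. If only RNA-containing particles do, even without MS2-p65-HSF1, check IFIT1 and improve RNA purity if it's raised.

A shoulder is compatible with weak activation, but makes percent positive very sensitive to the gate. Gate on live singlets, use a fluorescence-minus-one control from treated cells and compare median fluorescence too. Spiking a little GFP mRNA into the SAM particles lets you see whether OX40 tracks with delivery more strongly than it does with the non-targeting guide.

I'd go ahead once two guides give a clear shift, say two to three times the non-targeting level, in three donors, with CD69 and CD25 near baseline. If resting cells won't get there, use preactivated and rested cells if your question allows, or OX40 mRNA if you only need the receptor expressed.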